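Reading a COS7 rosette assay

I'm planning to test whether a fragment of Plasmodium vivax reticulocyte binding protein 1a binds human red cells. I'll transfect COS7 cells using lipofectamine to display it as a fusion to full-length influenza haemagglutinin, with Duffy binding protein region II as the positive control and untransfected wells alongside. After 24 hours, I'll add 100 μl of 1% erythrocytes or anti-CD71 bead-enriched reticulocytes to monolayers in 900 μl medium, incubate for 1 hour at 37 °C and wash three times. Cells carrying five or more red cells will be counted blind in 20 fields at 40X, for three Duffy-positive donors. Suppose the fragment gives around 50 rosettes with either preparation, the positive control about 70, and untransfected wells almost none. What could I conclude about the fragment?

The rosettes would show that transfection makes COS7 cells bind red cells, but the construct contains two possible adhesins. Full-length influenza haemagglutinin includes its receptor-binding head, which binds sialic acid, abundant on both erythrocytes and reticulocytes. Cells expressing it ordinarily adsorb red cells, without needing proteolytic activation.

Unless the fusion happens to block that site, the carrier could readily account for all 50 rosettes. Equal binding with both preparations fits this explanation, although it does not prove it. Untransfected wells lack haemagglutinin and cannot reveal this background. The Duffy binding protein control shows only that the assay detects rosettes, and if it uses the same carrier, its count is also suspect.

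Nothing could yet be concluded about the fragment's binding or reticulocyte preference, and haemagglutinin-mediated adsorption is the likeliest explanation. The fragment should be retested on a non-binding display scaffold, such as the herpes simplex glycoprotein D signal and anchor system, alongside scaffold-only wells and with surface expression confirmed. Haemagglutinin-only wells would test the original background. Neuraminidase treatment of the red cells is less decisive, since the fragment might itself require sialic acid.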